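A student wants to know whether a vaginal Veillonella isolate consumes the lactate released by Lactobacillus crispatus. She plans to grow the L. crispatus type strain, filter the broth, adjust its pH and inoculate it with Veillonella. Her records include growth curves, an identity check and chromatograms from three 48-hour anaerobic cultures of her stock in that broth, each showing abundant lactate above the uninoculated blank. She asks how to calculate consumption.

Lactate in the filtrate equals what the broth supplied plus what the donor added. The donor's contribution depends on its own enzymes, so a strain with a broken pathway can make a real feeding relationship disappear.

That danger arises with the Gardnerella vaginalis type strain, ATCC 14018. It has a premature stop in its pyruvate formate-lyase gene and yields no detectable formate, whereas UPII 315-A and other Gardnerella supply formate that a neighboring anaerobe can use. Function in the exact strain must therefore come before type status.

Here, the chromatograms already show that this stock makes the target product in this broth. The donor's contribution is large, and the student should go ahead with her type strain.

After incubation, mock-inoculated filtrate contains the starting lactate plus any change unrelated to the recipient. Inoculated filtrate contains the same amount minus what Veillonella removed. Subtraction gives:

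Net consumption = lactate in mock-inoculated filtrate − lactate in inoculated filtrate.

She should incubate replicates of both together anaerobically, record pH, and read a reproducible positive difference as lactate use.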